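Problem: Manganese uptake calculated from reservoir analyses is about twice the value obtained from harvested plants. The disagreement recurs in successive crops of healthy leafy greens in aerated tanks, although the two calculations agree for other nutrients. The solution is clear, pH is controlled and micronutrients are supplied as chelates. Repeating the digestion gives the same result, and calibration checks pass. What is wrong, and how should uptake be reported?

Most likely, your analyses are sound and manganese is leaving the solution without entering the plants. The reservoir calculation counts all of that as uptake. A gap this large can occur in clear, chelated solution at pH 5.8 while other nutrients balance. The cause is uncertain, but precipitation or bacterial oxidation could leave deposits on tank walls, air stones and tubing, since chelates hold manganese relatively weakly.

To trace the loss, I'd make these checks in order.

1. Look for deposits after the next harvest. Drain one tank, then wash it and its fittings with a measured volume of about 1% ascorbic acid, which dissolves manganese oxides much better than dilute nitric acid alone. Analyze the wash alongside a blank. Recovering much of the missing manganese confirms deposition. For a quick preview, see whether any brown film clears in the same solution. If you find deposits, cleaning between crops, holding pH near 5.5 and dosing little and often may reduce the loss.
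2. Check how plants were sampled. Young leaves alone understate uptake, because mature leaves are richer in manganese. Omitting roots or discarding their rinses also leaves a gap, but don't assume roots hold the missing share, since they may contain little. Analyze whole shoots, roots and rinses separately. Oxide coatings survive water and calcium rinses, so root values may include external manganese.
3. Verify the solution figures. Measure the starting solution and refills instead of trusting the recipe, and filter and acidify samples immediately so manganese doesn't deposit in the bottles. An unfiltered, digested sample will reveal any fine suspended oxide.

If the gap remains, run fresh solution for a week in two unplanted, aerated tanks, one cleaned and one with its used fittings and film intact. Loss only in the used tank implicates the film, while loss in both suggests chemical precipitation or a sampling problem.

Report uptake from the plants, as measured concentration times dry mass summed over the tissues, minus the content at transplanting. Call it shoot accumulation if roots weren't included. Give the reservoir figure separately as manganese removed from solution, with the percentage recovered, and label the difference as unaccounted for until you have located it. For crops without tissue analysis, report depletion as an upper bound on uptake. Don't halve it or apply any other fixed discount, because the missing share ranges from none to over half across systems and growth stages.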